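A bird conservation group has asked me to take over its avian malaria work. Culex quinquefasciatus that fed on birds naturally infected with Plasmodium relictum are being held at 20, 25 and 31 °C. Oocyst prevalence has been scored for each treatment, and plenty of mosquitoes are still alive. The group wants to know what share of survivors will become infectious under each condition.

I cannot assume these oocysts will all lead to infected glands. With Plasmodium falciparum in laboratory Anopheles gambiae, heat stops most established infections from getting that far at 30 °C. Neither that threshold nor the size of the loss necessarily transfers to my species, so I must measure it.

I will dissect glands daily in each treatment until prevalence flattens, then report that plateau as the infectious share. Dividing it by oocyst prevalence gives a separate conversion probability for each temperature, distinguishing late failure from poor establishment or slow development.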